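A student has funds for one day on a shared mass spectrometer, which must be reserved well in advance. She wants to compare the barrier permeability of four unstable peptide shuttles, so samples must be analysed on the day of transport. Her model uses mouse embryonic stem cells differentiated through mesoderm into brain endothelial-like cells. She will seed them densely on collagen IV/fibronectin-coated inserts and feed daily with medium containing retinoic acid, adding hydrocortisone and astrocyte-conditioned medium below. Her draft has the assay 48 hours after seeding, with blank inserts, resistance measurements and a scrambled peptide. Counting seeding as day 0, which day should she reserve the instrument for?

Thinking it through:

The booking has to fall on a day when the monolayer is tight enough for transport through cells to stand out from leakage between them. Peptide instability is handled by same-day analysis, and blank inserts reveal binding to the support. Resistance readings and the scrambled peptide would expose a leaky layer, but only after the instrument day had been committed.

The important issue is therefore where 48 hours comes from. It matches the familiar resistance peak of human pluripotent stem cell barrier models treated with retinoic acid. Those cells have substantial epithelial character, however, and their rapid sealing need not carry over to mouse cells taken through mesoderm. Nothing described establishes that timing for her cells.

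Faster mouse development might argue for an early assay, and dense seeding should bring early confluence. Yet confluence precedes junctional maturation, and the speed of differentiation says little about recovery after replating. If her cells behave like endothelium, primary brain endothelial cultures are the better guide, and these commonly need several days to a week on inserts, with hydrocortisone and astrocyte factors tightening them progressively. Daily feeding makes early exhaustion of the medium unlikely, although waiting much beyond a week would risk loss of phenotype. On day 2, leakage could plausibly make all four shuttles look alike.

The best provisional reservation is day 5. Confidence is moderate that this beats day 2, and low that it is the exact optimum. Because the seeding date is easier to move than the booking, she should first follow one pilot batch with daily resistance readings for about eight days, which needs no mass spectrometer, and then time the real seeding so that its tightest period lands on the reserved date.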